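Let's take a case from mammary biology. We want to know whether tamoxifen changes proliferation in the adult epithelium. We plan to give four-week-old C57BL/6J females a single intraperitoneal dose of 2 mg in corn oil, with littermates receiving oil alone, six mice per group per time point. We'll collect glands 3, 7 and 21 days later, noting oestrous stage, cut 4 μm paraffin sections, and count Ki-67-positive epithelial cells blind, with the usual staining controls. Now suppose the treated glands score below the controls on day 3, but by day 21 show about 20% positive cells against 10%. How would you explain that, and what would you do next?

Let's put the ages on our timeline. We inject at four weeks and collect at about four and a half, five and seven weeks. That spans puberty, when oestrogen drives highly proliferative terminal end buds through the fat pad. As ducts approach its edge, those buds regress and proliferation falls. None of our samples is a mature adult gland.

Now we add 2 mg of tamoxifen to a mouse weighing roughly 14 g, or about 140 mg/kg. That is ample to interfere with oestrogen signalling and stall ductal growth, which fits the low day 3 score. As the drug clears over the following days to weeks, growth can resume. By day 21, controls are nearing the end of elongation, while treated glands may still have active end buds and much fat pad to fill. Could that double the score? If, as a rough illustration, growing tips are 50% positive and ducts 5%, raising the tips' share of counted cells from a ninth to a third takes us from 10% to 20%, without either compartment proliferating faster.

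We should also consider the cycle, since Ki-67 varies substantially with stage and tamoxifen can disrupt cycling. That could contribute, but our staging lets us check it, and matching stages would still leave the developmental mismatch.

The likeliest explanation is therefore delayed puberty in the gland followed by catch-up growth, and we can't read it as stimulation of adult epithelium. Next we'd whole-mount the contralateral glands, measure ductal extension and count end buds, expecting shorter trees with persistent buds after treatment. We'd score Ki-67 separately in buds and established ducts, and add a later collection to see whether the groups converge. To answer the adult question, we'd repeat the experiment in females aged ten to twelve weeks, dosing by weight and comparing matched oestrous stages.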